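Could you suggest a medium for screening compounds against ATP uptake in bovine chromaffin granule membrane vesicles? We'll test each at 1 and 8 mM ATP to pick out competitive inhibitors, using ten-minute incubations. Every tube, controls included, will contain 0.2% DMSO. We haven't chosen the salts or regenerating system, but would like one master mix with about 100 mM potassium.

Most people would worry about the solvent, but your matched DMSO takes care of that. I'd look instead at the anion accompanying all that potassium, because a substance present in huge excess needs only a weak effect to change a protein's behaviour. In native mass spectrometry, for instance, ordinary buffer ions can expand a disordered protein by screening the attraction between its oppositely charged regions.

Your equivalent would be chloride, if you reached for KCl, though how it acts is unknown. At 100 mM it would all but erase your low-ATP signal, even with most of the membrane potential remaining. Its optimum also moves upward with ATP, so one mix would leave your two arms differently activated and could confuse your assignment of competition.

Make two mixes. Use 5 mM chloride for 1 mM ATP, and titrate around 10 to 20 mM for 8 mM ATP, subtracting bafilomycin blanks. Supply magnesium and the remaining potassium as acetates, since about 3 mM sulfate or phosphate halves uptake. Phosphoenolpyruvate does so at about 20 µM, so regenerate with creatine phosphate and creatine kinase.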